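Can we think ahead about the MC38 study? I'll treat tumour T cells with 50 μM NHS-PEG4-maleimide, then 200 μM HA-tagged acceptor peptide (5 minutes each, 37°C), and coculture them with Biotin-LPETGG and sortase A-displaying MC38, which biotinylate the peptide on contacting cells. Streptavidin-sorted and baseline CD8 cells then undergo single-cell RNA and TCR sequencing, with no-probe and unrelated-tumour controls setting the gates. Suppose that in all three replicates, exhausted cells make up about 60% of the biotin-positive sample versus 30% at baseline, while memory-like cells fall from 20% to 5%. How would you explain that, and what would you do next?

Your numbers imply twofold enrichment of exhausted cells and fourfold depletion of memory-like cells, so an exhausted cell is about eight times as likely to be recovered as biotin-positive. That direction makes biological sense. Persistent antigen recognition drives exhaustion in MC38 tumours, while the memory-like pool includes many bystanders.

One alternative is that exhausted cells take up more acceptor peptide and therefore label more easily. However, NHS chemistry reacts broadly with surface amines, so loading should roughly follow the amount of surface protein. A cell 20 to 40% wider would carry roughly 1.5 to 2 times as much peptide, with much less difference in density at the contact where sortase acts. That is unlikely to generate an eightfold difference unless nearly all the signal sits at the gate's edge. Heavier loading or general stickiness should also increase labelling with the unrelated tumour, assuming comparable sortase display, and your gates account for that background. Anti-HA staining of a coated aliquot would check loading cheaply.

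Another possibility is that coculture changes the cells' apparent identity, since TCR stimulation induces PD-1 and other genes shared with exhaustion. Over a short labelling incubation, this could shift some borderline assignments, but it is unlikely to convert most memory-like cells to a full exhaustion programme. Your paired TCR data will show whether the enriched clonotypes were already exhausted at baseline.

I would read the result as preferential capture of tumour-reactive CD8 cells, which are concentrated in the exhausted compartment. Next, rank clonotypes by enrichment, express several enriched and several depleted TCRs in fresh T cells or reporters, and test them against unmodified MC38 and the unrelated tumour, with MHC class I blockade. I would expect the enriched receptors to recognise MC38 much more often. Include some from the remaining biotin-positive memory-like cells, because those sharing TCRs with exhausted cells may be the progenitors sustaining the response.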